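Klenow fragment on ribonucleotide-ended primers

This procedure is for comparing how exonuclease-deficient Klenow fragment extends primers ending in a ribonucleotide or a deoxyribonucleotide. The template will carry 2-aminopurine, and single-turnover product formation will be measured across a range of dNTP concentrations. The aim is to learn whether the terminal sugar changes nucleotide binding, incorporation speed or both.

The natural first move is to fit a hyperbola and call its midpoint Kd. Check before doing so. In labelled, exonuclease-deficient T7 polymerase extending a T:T mismatch, that midpoint exceeds the dideoxy-primer net Kd over tenfold, even with rapid release. Klenow may or may not behave similarly.

1. Record each midpoint as Km, because you measured rates.
2. Confirm that 2-aminopurine responds to dNTP on a dideoxy primer, which allows binding without extension.
3. Titrate at equilibrium with identical label, buffer, free Mg2+ and temperature, since each can shift binding.
4. Begin at least fiftyfold below Km to catch tight binding. Correct for inner filtering and reach a plateau.
5. Accept Km as an approximate net Kd if the midpoints fall within about twofold.
6. Otherwise, assume neither describes the extendable primer, whose sugar differs. Check its release rate by stopped-flow, since slow release can separate the constants, then fit fluorescence and product together using the simplest adequate model.

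Compare affinities only for primers whose binding and product data are reconciled. Compare the rest by Km and maximum rate.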